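A criterion fitted to ordinary examples tends to leave out true cases that are unusual. I've met this twice in my reading.

FTMap predicts drug pockets from clusters of simulated probes. The minimum count that suits soluble proteins discards many confirmed pockets in membrane receptors, probably because the limited probes get shared among competing sites and adjacent spots. Ranking pockets within each structure rescues many.

In photolabelling, a light-activated drug analogue marks binding sites, which are accepted only if excess drug prevents the marking. Real sites for weak, greasy drugs can fail, possibly because both molecules fit at once. Independent structural or functional evidence is needed to judge them.

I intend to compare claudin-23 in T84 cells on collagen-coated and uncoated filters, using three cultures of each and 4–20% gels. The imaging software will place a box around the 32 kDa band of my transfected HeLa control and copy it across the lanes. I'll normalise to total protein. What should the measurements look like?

My box is the minimum count or the competition test over again: anything outside it is rejected unexamined. Native T84 claudin-23 runs near 130 kDa, probably as an oligomer that withstands SDS. I should therefore expect background readings in both groups, and might conclude that neither expresses it.

Ranking won't help me as it does with pockets, because the brightest band could be nonspecific. I need independent evidence, since the transfected control doesn't locate the endogenous protein. I'll image each full lane from 15 to 250 kDa and add two separate knockdowns with a non-silencing control at matched confluence. The boxes will go around bands that both knockdowns weaken, and I'll report their observed masses.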